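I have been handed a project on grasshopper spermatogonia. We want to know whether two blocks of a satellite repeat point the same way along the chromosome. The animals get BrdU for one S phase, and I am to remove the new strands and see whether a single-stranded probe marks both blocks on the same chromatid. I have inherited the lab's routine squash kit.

I need probe binding to depend entirely on BrdU, so the kit's 45% acetic acid worries me. Even a short fix might nick both strands for the exonuclease, lighting up the wrong chromatid and confusing the orientation. I will use 13% acetic acid with 4% formaldehyde for 4–5 minutes instead. That recipe comes from experience with fly testes, so I must validate it in grasshoppers. I will put unlabeled tissue through every step, and if it hybridizes, I will decrease the acid until I get blank controls with usable spreads.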